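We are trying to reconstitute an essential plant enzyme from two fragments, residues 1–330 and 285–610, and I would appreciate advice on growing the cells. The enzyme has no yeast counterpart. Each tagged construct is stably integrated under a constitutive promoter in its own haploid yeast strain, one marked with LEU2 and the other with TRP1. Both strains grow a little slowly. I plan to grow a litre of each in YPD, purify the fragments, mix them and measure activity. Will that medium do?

Yes, YPD will do. Overlapping fragments call for special care when both are encoded on plasmids in the same cell and that cell relies on them to live. The common sequence can then allow an intact gene to form, and the healthier recombinants spread through the culture. In that arrangement you would select for both plasmids at every step.

Your fragments do overlap, but each has its own strain, and they first meet as purified proteins. No cell contains the DNA for both, and yeast has no corresponding gene to supply the remainder. Stable integration also means that you have no plasmid to maintain.

Streak each strain, start a small culture from a single colony, and expand it into its own litre of YPD at 30°C. Harvest at the density that normally gives you good expression, purify each fragment by its tag, and check size and purity on a gel. Assay each fragment alone, the mixture and a buffer blank. Activity that appears only in the mixture supports reconstitution from the two pieces.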